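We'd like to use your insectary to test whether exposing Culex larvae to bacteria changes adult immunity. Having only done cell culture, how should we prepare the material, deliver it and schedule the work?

I'd start with live E. coli K-12 in the rearing water, which needs no injection skills. Killed bacteria alone could miss an effect, probably because the stimulus must persist through metamorphosis. That's uncertain for bathed Culex, so compare both.

- Grow an overnight LB culture, wash twice and resuspend in sterile water, since broth fouls trays. Plate for counts and use fresh. For the killed group, heat a portion at 70°C for an hour, confirm nothing grows and freeze aliquots.
- Expose third instars for 24 hours, piloting 10⁶, 10⁷ and 10⁸ cells per ml, then rinse into clean water. Choose the highest dose that leaves development normal.
- Use at least four trays of 50 to 100 larvae per treatment, including sham controls, with equal food. Trays are your replicates.
- At 26 to 27°C, allow roughly two weeks from eggs to adults. Pupae need collecting daily, weekends included.
- Challenge females three to five days after emergence by injecting a few thousand live, antibiotic-marked E. coli. Plate 20 to 30 individuals per group on selective agar after 24 hours, including buffer-injected controls. Use an antibiotic-sensitive larval strain to keep carryover out of these counts, and check unchallenged adults for it on antibiotic-free coliform agar.

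Allow three months for a pilot and three independent cohorts, and practise injections on spare adults first. If bathing shows nothing, injecting larvae with live bacteria gives a more certain dose, at the cost of wounding. Compare with sterile medium, killed bacteria and undegradable 1 µm microspheres, which test persistence without infection.

Before booking, send us your Culex species, bacterial strain and dates so we can settle biosafety approval and space away from stock colonies.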